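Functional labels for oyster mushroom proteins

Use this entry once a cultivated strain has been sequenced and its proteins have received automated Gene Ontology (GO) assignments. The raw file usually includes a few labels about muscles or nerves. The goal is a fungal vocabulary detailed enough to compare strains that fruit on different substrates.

1. Start from terms with experimental support in any fungus, since mushrooms alone are sparsely studied. Add fungus-only terms and every ancestor, noting each ancestor's source.
2. Treat taxon constraints as prompts for review. Cutting whole branches is unsafe because a valid term can sit beneath, or regulate, one defined around animals, as happens with curated plant terms.
3. Decide conflicts individually. Retain real fungal processes, including effects on other organisms if relevant. Drop records that look computational despite manual evidence codes, and recalculate ancestors so that those records leave nothing behind.
4. For each excluded prediction, climb every parent path to its most specific allowed term. A sarcomerogenesis call can thus still suggest actomyosin structure organization. Store the original, because replacements are hypotheses.
5. Account for each experimental annotation lost and each animal label retained, then search the exclusions for unannotated fungal functions that deserve adding.
6. Count conflicts and test on withheld experimental annotations. This procedure rests on plant examples, and its effect on accuracy is unknown.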